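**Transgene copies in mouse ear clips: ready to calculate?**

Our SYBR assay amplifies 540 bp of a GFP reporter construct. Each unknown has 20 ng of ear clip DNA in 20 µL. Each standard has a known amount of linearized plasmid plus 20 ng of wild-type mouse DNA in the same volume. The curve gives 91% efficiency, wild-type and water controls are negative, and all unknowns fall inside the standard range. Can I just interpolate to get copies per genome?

**Accepted answer**

Yes, go ahead and interpolate.

A long SYBR product measured against plasmid does deserve a second look when the plasmid has been diluted in plain water or buffer. Those wells hold so little total DNA that they can amplify less efficiently than genomic samples, pushing estimates upward behind a normal-looking curve. That is when people add carrier DNA to the master mix.

Your standards, however, each include 20 ng of wild-type DNA. Standards and unknowns both sit at about 1 ng/µL, with the same kind of background, so neither is short of DNA. Extra carrier has nothing to correct.

Fit Cq = a + b × log10(copies) to the standards, and calculate each unknown as 10^((Cq − a)/b). A diploid mouse genome weighs roughly 6 pg, so 20 ng represents about 3,300 genomes. Divide by that number, or preferably by a genome count from a reference gene, since errors in DNA quantification pass directly into your answer. Check replicates and melt peaks as you normally would, and report the result.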